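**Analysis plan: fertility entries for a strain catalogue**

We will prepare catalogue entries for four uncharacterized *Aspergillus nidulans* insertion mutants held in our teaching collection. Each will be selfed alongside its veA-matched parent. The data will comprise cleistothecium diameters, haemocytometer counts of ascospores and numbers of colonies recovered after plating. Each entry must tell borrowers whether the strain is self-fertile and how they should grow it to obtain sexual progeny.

**Rationale.** No strain will be labelled sterile on the evidence of one plate type. In hmbB deletion strains, taped and ordinary unsealed plates yield only barren or small, spore-poor cleistothecia, while deep, unsealed agar yields a few of normal size. Parental controls give no sign of this dependence. Whether our mutants share it is an open question that the design will address.

**Cultures.** Every mutant and parent will be grown on complete medium in 9 cm dishes, with three plates in each of three conditions: ordinary fill with tape, ordinary fill without tape, and a 40–45 mL fill without tape. Inoculation will leave free colony edges. Plates will be held at 37 °C in darkness with their lids on.

**Sampling.** We will examine the perimeter and centre at two and four weeks. Full-sized and miniature cleistothecia will be recorded separately, because an overall mean could conceal a few large ones. Both classes will be measured and crushed for spore counts.

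**Viability.** Normal diameter will not be accepted as evidence of normal fertility. We will plate thousands of counted mutant spores, from pooled cleistothecia where required, and divide colonies recovered by spores plated. Parental suspensions will be diluted to give countable plates.

**Comparison.** The plate will be the unit of replication. Each mutant will be compared across conditions, and against its parent at the same condition, age and position. Differences will guide culture advice but will not be attributed to oxygen, water or nutrients, which this design cannot distinguish.

**Decisions.** Every entry will specify agar volume, closure, age and sampling position. Parental failure will prompt troubleshooting and a repeat. A mutant that alone fails throughout will be listed as defective under the tested conditions. We will recommend taping wherever it performs equally well, and an unsealed condition wherever that consistently performs best.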